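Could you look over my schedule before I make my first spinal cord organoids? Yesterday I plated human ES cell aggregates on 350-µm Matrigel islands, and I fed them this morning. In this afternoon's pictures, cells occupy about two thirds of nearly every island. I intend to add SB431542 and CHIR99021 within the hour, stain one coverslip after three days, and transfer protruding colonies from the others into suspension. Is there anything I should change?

Your schedule is sound. Timing causes trouble when cells have covered their islands completely before the compounds go in. Those colonies tend to become domes, and their usually normal SOX2 centers and T edges can hide the problem. At two thirds coverage, yours are past halfway and still have free matrix, so that concern does not apply.

Start today with 10 µM SB431542 and 3 µM CHIR99021, and replace the medium every day for three days. You should see the center become distinct from the edge on the second day, followed by upward growth during the third.

Fix your spare coverslip as intended and stain it for SOX2 and T. Take confocal stacks, recording the marker arrangement and the side profile of each colony. The shape you want is a bell or ring standing above a flat base.

Then gently detach protruding colonies from the remaining coverslips without enzymes. Put each in its own low-attachment well and culture it with 20 ng/mL bFGF for six days.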